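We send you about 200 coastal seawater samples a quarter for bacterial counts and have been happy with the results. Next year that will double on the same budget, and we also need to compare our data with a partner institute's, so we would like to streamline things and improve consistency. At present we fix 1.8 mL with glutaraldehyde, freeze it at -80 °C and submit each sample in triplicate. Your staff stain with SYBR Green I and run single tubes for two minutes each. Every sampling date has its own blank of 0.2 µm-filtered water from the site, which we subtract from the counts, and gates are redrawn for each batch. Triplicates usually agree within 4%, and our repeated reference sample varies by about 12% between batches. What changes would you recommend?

We recommend replacing routine triplicates with single measurements and putting some of the savings into consistency between batches. Your replicates agree within 4% while batches vary by 12%, so triplicates add little precision. Running 400 samples singly, with one in ten duplicated, means 440 tubes a quarter instead of 600. Keep a spare vial of each for reruns, and retain triplicates for experiments where small differences matter.

To reduce batch variation, we would use one gating template aligned to fluorescent beads, measure the flow rate each day, and standardise staining with single-use SYBR Green I aliquots at 1:10,000 for 15 minutes in the dark. A large set of frozen reference aliquots would let us run one at the start and end of every batch and investigate deviations above about 10%. Regating your old reference files is the quickest first step: if the spread shrinks, gating was responsible, and if not, we would check flow rate, staining and storage.

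Please also stop subtracting the 0.2 µm blanks. Roughly a tenth of coastal bacteria can pass these filters, mostly small, dim cells, so the subtraction lowers your counts by an amount that varies with membrane and date. A stained, 0.02 µm-filtered seawater blank with the same fixative on each run day would measure background with fewer tubes. We should check how large your past subtractions were, recalculate those results from the raw counts, and report raw and corrected counts from now on.

Keep your fixation and -80 °C storage, ideally with flash freezing. Runs could drop to one minute wherever that gives at least 10,000 cells, and plate loading would save more staff time if available, provided staining times stay comparable.

Before switching, agree on fixative concentration, gates and blank handling with your partner, including whether counts include cyanobacteria. Then exchange 20 to 30 split samples spanning your range, and share the reference material. Running those same samples under our old and new procedures will reveal any offset and keep your existing time series usable.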